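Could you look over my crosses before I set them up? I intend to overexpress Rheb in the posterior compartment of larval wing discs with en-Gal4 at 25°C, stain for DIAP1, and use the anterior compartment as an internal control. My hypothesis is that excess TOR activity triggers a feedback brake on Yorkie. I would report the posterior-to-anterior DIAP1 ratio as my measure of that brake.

Expect DIAP1 to drop strongly, but that will not establish your brake. Excess TOR lowers this protein without detectably altering Yorkie's transcriptional reporters. Cross in fj-lacZ and, separately, 2B2C-lacZ, and stain each for beta-galactosidase and DIAP1 in the same discs. Add a Yorkie RNAi cross for each, also with en-Gal4 at 25°C. A reporter counts only if the RNAi lowers it. Claim reduced Yorkie output if Rheb lowers those reporters too. If they hold steady, as I expect, report the loss of DIAP1 without attributing it to Yorkie.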